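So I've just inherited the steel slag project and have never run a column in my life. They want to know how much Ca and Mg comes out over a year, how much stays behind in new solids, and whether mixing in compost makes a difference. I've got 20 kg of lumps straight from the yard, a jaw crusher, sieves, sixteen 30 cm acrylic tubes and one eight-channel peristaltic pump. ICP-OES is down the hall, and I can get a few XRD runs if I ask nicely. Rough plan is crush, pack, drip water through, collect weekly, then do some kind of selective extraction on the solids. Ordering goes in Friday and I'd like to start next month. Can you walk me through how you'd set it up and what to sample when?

I'd run eight columns, one per channel: three slag, three slag plus compost, and two compost plus quartz sand to show what the compost contributes. Use spare tubes for a trial run.

1. By Friday, order pump tubing with spares, end caps, fittings, nylon mesh, quartz sand, mature compost, polypropylene bottles, 0.45 µm filters, nitric acid and titration acid. Book total carbon or TGA analysis too.
2. Crush and sieve to 0.5 to 2 mm, since fines cement and clog. Remove metal pieces, mix well and riffle-split. Archive 500 g airtight, plus some compost, and get total Ca and Mg, carbonate and XRD on the starting material. Use dust control and goggles, as leachate can exceed pH 12.
3. Pack about 20 cm over mesh and 2 cm of sand, roughly 600 g in a 5 cm bore. Use the same slag mass throughout, adding 20% compost by volume where needed, and record dry weights.
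4. Drip deionised water onto a thin sand cap at about 100 mL a week per column, using a timer. Let them drain freely with tops open to air, because CO2 supply controls carbonation. Trial this for a week with wide outlets, which resist scaling.
5. Collect twice weekly for two weeks, weekly to month three, then fortnightly, keeping all the drainage in covered bottles. Weigh it, measure pH, conductivity and alkalinity promptly, and filter and acidify an ICP aliquot. Include Cr and V for disposal. Acid-rinse bottles and analyse the rinse, because calcite forming there hides exported Ca. Concentration times volume, summed, gives your export.
6. After a year, slice each column into three depths, dry promptly and weigh. Measure carbonate gain by TGA or acid-evolved CO2, and spend your XRD runs on the top and bottom of each slag treatment.

Be careful with selective extractions, because acetate and dilute acid also dissolve fresh slag's lime and calcium silicates, which then look like new solids. Subtracting the starting yield won't fix that. The background is likely to shrink as those phases, and probably the freshly crushed surfaces, leach away, so the difference can be negative even when new solids have formed. Extract the archived slag alongside and report both values, separately from export. Judge the compost effect against the slag-only columns leached for the same year, allowing for the compost's own contribution.

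Use carbonate gain as your main measure of retained Ca. Retained Mg will be less certain, since it may sit in hydroxides or silicates, so report it as unresolved unless XRD or TGA shows a new Mg phase.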